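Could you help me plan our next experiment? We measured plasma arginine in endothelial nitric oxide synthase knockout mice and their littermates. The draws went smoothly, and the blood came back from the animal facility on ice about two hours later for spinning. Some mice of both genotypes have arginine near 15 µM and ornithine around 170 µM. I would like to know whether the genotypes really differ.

Values like these can arise in the ice bucket, where arginase probably keeps converting arginine to ornithine even after a smooth draw. Losses can exceed four fifths, so these samples cannot settle your question.

Repeat the bleed with a centrifuge inside the facility. Have a partner spin each EDTA tube the moment it is filled, then quick-freeze the plasma there and transfer it to −80°C. Compare genotypes using those samples. Because the artifact is not well characterized, also hold part of several draws per genotype for two hours to check this explanation.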